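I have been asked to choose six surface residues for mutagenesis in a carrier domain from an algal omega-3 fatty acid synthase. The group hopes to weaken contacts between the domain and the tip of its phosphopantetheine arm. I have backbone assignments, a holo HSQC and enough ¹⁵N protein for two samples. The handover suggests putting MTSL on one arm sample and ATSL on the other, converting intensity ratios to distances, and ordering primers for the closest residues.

A paramagnetic intensity ratio reflects distance only when its numerator and denominator come from the same set of conformations. My mutation list therefore depends on the reference. ATSL differs just enough from MTSL that it can restrict a mobile arm in two long-lived states, splitting the very peaks nearest the label. The mass would still look perfect. If I divided by one component, the ratio would come out about twice too high, and my best candidates could drop off the list. Reduced MTSL differs by only one hydrogen atom, so I will use one sample for both measurements.

1. I will incubate reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, remove free label by size exclusion and verify the mass.
2. I will acquire every paramagnetic dataset, including amide proton R₂, starting with delays near 0, 8, 16 and 24 ms and adjusting to the decay.
3. That tube then gets fivefold excess ascorbic acid from a 200 mM stock for two hours at 25 °C. DTT or TCEP would strip the label off.
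4. Once the pH is checked and the recovered peaks have stopped growing, I will repeat the measurements.
5. I will count peaks against holo and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²), hoping for shifts of about 0.1 ppm or less. Doubling disqualifies the reference.
6. I will rank exposed residues by Γ₂ = R₂(paramagnetic) − R₂(reduced), listing bleached ones separately as transient approaches within roughly 10 Å.

Even a free arm can strongly broaden amides within about 12 Å of its serine, so affected patches beyond that zone make more convincing targets. The concern about ATSL rests on a single protein, and ours might pass the same overlay checks. I would try it if ascorbate proved harmful. The primers can wait until I have a sound reference.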